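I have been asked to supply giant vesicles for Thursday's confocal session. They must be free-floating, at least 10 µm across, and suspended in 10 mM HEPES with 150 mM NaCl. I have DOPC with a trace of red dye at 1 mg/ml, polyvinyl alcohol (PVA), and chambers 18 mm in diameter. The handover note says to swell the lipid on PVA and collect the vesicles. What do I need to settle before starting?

The buffer decides how I should do this. In dilute Tris I would expect closed spheres that come away with a tap. With 150 mM NaCl, I should expect large hemispheres crowded together and still attached to the film, and tapping would bring them off in packed clusters. Sonicating afterward would leave me with smaller vesicles carrying tubules and debris. So two choices matter most: I need little enough lipid that the vesicles grow apart, and I need to lift them off with gentle flow.

I will aim for 1.3 µg/cm². The volume in µl is 1.3 times the area in cm², divided by the concentration in mg/ml. My circle covers about 2.5 cm², which calls for about 3.3 µl. That gives me this plan.

1. I will plasma clean the glass, spin coat it with 5% PVA of molecular weight about 145,000, and dry it at 50°C for 30 minutes.
2. I will spread the 3.3 µl evenly and leave it under vacuum for at least two hours.
3. I will add 1 ml of buffer and allow about an hour at room temperature.
4. I will focus on the film, then a few micrometers higher, to see whether I have crowded domes or separate spheres.
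5. I will gently pipette 200 µl up and down just above the surface, taking care never to tap the chamber.
6. Using a cut tip, I will move the suspension to a chamber treated for five minutes with 3 mg/ml beta-casein, so the vesicles do not burst on the glass.

The loading rests on qualitative imaging, with no measured yield, so I should rehearse before Thursday. After transfer I want clean, single vesicles of roughly 10–100 µm. Bunches of touching rings will tell me to use less lipid and avoid knocks, while small or tubule-filled vesicles will tell me to be gentler.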